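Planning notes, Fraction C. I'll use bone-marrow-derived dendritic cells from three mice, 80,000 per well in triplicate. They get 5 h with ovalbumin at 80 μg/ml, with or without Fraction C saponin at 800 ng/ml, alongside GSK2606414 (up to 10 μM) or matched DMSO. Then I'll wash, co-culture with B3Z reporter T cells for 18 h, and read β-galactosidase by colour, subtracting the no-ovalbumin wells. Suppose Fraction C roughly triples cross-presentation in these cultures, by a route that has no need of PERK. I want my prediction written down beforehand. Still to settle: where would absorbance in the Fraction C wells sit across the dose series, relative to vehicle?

If Fraction C works without PERK, blocking PERK should leave its effect intact, so the question is what else separates the inhibitor wells from matched DMSO.

One possibility is that the drug kills dendritic cells or lowers their surface MHC-I. Subtracting the no-ovalbumin wells would not correct this, because it removes background, whereas lost presenting capacity scales down the specific signal. However, erasing a tripling would require losing about two-thirds of that signal. That is a lot for a five-hour exposure, particularly as PERK inhibition releases a brake on translation and gives no obvious reason for MHC-I supply to fail. SIINFEKL-pulsed wells given the same saponin and inhibitor would reveal such a loss. They would also reveal drug carried over to the B3Z cells, which washing should keep small.

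The other concern is selectivity. GSK2606414 blocks cellular PERK at roughly tens to hundreds of nanomolar, and 10 μM reaches other kinases. One of those would have to be limiting for this route to change your result, and nothing here points to that. It makes the top dose the least certain point, and a dip confined to it would not show PERK dependence.

I would write down an essentially flat dose series. Corrected absorbance in the Fraction C wells should stay near 100% of the Fraction C plus DMSO value, and roughly three times that with ovalbumin alone, provided the colour is read within its linear range.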